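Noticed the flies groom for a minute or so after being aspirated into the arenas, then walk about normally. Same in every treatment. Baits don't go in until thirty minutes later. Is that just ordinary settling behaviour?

Yes, that's ordinary settling. Flies routinely groom after being handled, and aspiration disturbs their bristles, wings and antennae. A minute of it followed by normal walking, alike in every treatment, is no cause for concern.

Thirty minutes leaves ample recovery time before the baits go in, so carry on as you are. Keep that interval the same across runs and record it in the methods as the acclimation period.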